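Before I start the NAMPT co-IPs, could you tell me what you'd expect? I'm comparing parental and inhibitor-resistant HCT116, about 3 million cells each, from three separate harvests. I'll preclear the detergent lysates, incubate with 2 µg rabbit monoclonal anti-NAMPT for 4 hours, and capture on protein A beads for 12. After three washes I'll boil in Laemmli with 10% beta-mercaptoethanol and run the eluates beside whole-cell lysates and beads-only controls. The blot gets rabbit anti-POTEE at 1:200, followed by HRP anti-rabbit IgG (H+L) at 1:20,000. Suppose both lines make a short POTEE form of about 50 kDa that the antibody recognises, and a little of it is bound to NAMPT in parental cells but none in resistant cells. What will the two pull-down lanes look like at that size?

I'd expect both lanes to show a strong, broad band at about 50 kDa, looking much the same, with your real POTEE difference buried underneath.

That band is the heavy chain of your anti-NAMPT. Boiling in beta-mercaptoethanol releases the antibody from protein A and splits it into heavy chains near 50 kDa and light chains near 25 kDa. It's rabbit IgG, so your anti-rabbit H+L secondary will bind it directly, whether or not POTEE is there.

Could the parental band still look stronger? Two micrograms of IgG contains about 1.3 µg of heavy chain, whereas a minor partner from 3 million cells would be, at a rough guess, nanograms or less. That extra signal would be lost in ordinary variation in bead recovery, and a shorter exposure would dim both together.

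Your controls could make this misleading. The beads-only lanes contain no antibody, so they'll be clean, while both lysates should show real short POTEE at the same size. It would look as though POTEE binds NAMPT specifically and equally in both lines.

I'd switch to a conformation-specific anti-rabbit secondary that ignores denatured IgG, or use directly HRP-labelled anti-POTEE. Add a rabbit isotype IP and an anti-NAMPT IP without lysate. Once those are clear at 50 kDa, you can look for a faint band in the parental pull-down that's missing from the resistant one.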